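The purpose of imaging a biofilm in a flow channel is to find how well a strain colonises the wall. Yet slow flow fails to sweep off clumps that have merely sunk there. They take up dye along with the real biofilm, and a poor coloniser gets undeserved credit.

An antibiotic protection assay is supposed to count bacteria swallowed by immune cells, once the drug has killed the rest. With too brief or weak an exposure, outside survivors can outnumber those inside and make unlike strains look alike. In both methods, material that is only nearby pads the count and conceals a difference.

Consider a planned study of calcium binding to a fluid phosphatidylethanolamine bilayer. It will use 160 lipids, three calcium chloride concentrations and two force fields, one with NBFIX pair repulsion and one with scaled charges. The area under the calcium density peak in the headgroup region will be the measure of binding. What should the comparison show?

Everything within a zone is here being treated as attached. When unattached occupants contribute heavily, the attached share can change greatly while the sum hardly moves. The headgroup region corresponds to the channel wall or the immune cell, and ions with intact water shells correspond to the sunken clumps and outside survivors. Peak areas should therefore overstate direct binding, and may understate the gap between models.

For phosphatidylcholine, the outcome is known: NBFIX suppresses contact while letting ions stay at the same depth, so similar profiles can hide much weaker binding. For phosphatidylethanolamine, suspect the same concealment, but leave the ranking open. Even phosphatidylserine can reverse it.

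To settle the matter, nothing needs washing or killing. Locate the first minimum of the calcium–oxygen radial distribution function in each model, about 0.325 nm. Count ions within that distance of any phosphate or carbonyl oxygen, once each per frame. Divide the average by 160, and plot it against the bulk concentration measured in each run.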